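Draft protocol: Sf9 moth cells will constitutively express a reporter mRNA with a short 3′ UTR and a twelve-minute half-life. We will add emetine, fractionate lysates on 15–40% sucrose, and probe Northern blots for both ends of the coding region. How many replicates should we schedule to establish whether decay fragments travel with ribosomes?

Comments: The draft samples a process whose starting material is constantly renewed. Fleeting intermediates then remain a small minority, however often you sample. Here, newly made reporter will probably dominate every blot, and the replicates could all agree on a false negative.

In Drosophila S2 cells, stopping transcription for about one half-life before freezing ribosomes enriches the fragments, because old transcripts decay without replacement. That needs confirming in Sf9, so pilot it before fixing the replicate number.

1. Add actinomycin D, starting at 5 µg/mL.
2. After twelve minutes, add emetine to 100 µg/mL without washing, and harvest ten minutes later.
3. Run a shorter interval and emetine alone alongside, checking that actinomycin D leaves the polysome profile unchanged.
4. Replicate whichever condition gives the best ratio of fragments to full-length mRNA with adequate signal.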